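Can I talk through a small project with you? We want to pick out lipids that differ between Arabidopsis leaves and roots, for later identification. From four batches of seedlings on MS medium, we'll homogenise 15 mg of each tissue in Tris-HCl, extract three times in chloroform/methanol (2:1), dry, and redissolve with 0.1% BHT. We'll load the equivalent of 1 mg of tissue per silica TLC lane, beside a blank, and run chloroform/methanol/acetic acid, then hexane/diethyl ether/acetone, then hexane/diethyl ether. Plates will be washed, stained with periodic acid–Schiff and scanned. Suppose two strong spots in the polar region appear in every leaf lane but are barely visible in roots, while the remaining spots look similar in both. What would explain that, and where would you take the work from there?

If this result misled me despite a clean blank, I'd look first at homogenisation in Tris, where plant lipases remain active. But the main product, phosphatidic acid, lacks the vicinal diols that periodate attacks, and degradation would have to erase two lipids almost completely from every root sample. That seems unlikely with prompt, cold handling.

I'd also consider stain selectivity. Periodic acid–Schiff favours glycolipids, so it could miss differences in other classes. It treats a given lipid alike in both tissues, though, so this limits coverage without creating your contrast. The similar remaining spots also argue against grossly unequal recovery.

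I'd therefore read the difference as real, and most likely due to monogalactosyldiacylglycerol (MGDG) and digalactosyldiacylglycerol (DGDG). These dominate thylakoid membranes, which are abundant in leaves and scarce in roots, and MGDG should run farther. I'd run both standards alongside, scanning before staining to locate pigments, then scrape the matching zones from unstained lanes for LC-MS/MS. I'd expect mainly 34:6 and 36:6 MGDG and 36:6 DGDG. For quantification, I'd quench fresh tissue in hot isopropanol and add internal standards.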